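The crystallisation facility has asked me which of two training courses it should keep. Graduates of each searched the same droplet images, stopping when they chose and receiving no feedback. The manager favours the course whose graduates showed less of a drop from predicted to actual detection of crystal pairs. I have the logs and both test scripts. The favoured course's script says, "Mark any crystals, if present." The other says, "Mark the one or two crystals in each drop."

Before recommending a course, I have to deal with those scripts. Only the second promises a crystal. Its readers have reason to hunt until they find one, but no extra reason to continue afterwards. They could score better on lone crystals, equally well on pairs, and therefore appear worse trained.

I will split each person's score into its parts: P(obvious crystal found alone) × P(faint crystal found alone) − P(both found). If only the product differs between courses, I have no evidence of poorer second-crystal detection. I will also compare total times for lone-crystal misses and hits, counting any timeouts at the limit. Much longer misses and extra false clicks under the promise would suggest an inflated baseline.

Because course and wording changed together, these logs cannot settle the choice, and the wording effect is too poorly established to subtract. I will retest both groups on matched images with "Drops may contain zero, one or two crystals," including clear drops and permitting blank answers. My recommendation will show that wording and both kinds of accuracy.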